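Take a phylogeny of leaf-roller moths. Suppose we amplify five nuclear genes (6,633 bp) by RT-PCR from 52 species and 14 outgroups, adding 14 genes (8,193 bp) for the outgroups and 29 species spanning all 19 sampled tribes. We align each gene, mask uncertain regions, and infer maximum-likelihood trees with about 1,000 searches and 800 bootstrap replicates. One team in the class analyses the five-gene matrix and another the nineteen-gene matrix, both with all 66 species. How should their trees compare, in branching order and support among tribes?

I'll start with how much information each team has. The five-gene matrix offers 6,633 sites for all 66 species. The larger one offers 14,826 sites for 43 species and the original 6,633 for the remaining 23. Those empty blocks amount to about 19% of the matrix, before masking and any failed amplifications.

Could the gaps create well-supported false groups? Likelihood treats missing sites as unknown, so shared absence is not itself evidence of kinship. Trouble arises mainly when taxa overlap poorly, have few informative sites, or are fitted with a badly wrong model of rates. Here every species shares the same five genes. If roughly a third of those sites vary, that gives about 2,000 variable positions for placing each incomplete species, and every tribe has a fully sequenced representative. I would not expect the gaps to distort the backbone appreciably.

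I also wonder whether the signal runs out at deep, short branches. Synonymous sites may be partly saturated there, although slower sites remain useful. The extra genes multiply the sequence length by about 2.2, so a branch supported by roughly five changes might now have eleven, improving signal relative to sampling noise by about 1.5-fold. That can turn moderate support into strong support, but it will not rescue a nearly zero-length branch or one on which the genes conflict. A thousand searches should be ample for 66 taxa, and 800 bootstraps give a sampling error below two percentage points.

I expect the teams to recover largely the same branching order, with generally higher support among tribes in the nineteen-gene tree. Already strong nodes should stay strong, several moderate ones should improve, and a few may remain weak or lose support. Disagreements should fall mostly at nodes poorly supported by five genes. Rerunning only the 43 fully sequenced species would provide a simple check on the gaps.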